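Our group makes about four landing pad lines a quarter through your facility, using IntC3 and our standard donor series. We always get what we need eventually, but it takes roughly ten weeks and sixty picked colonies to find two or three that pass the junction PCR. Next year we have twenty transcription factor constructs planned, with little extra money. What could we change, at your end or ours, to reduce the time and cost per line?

The biggest saving would come from making drug resistance depend on correct integration. Two or three positives in sixty suggests that most survivors are random integrants. I'd make these changes, in order of priority.

1. Check whether your donor marker has its own promoter. If so, switch to a promoterless marker activated by the pad. If the pad can't support that, rebuilding it once is probably worthwhile for twenty constructs.
2. Before redesigning, check whether your donors carry both attB and attL. IntC3 can favor joining an attP pad to attL, inserting the whole plasmid, which attB junction PCRs can miss. If so, test this at your pad by rescreening rejected colonies with primers for that route. Omit attL if marker activation needs insertion through attB.
3. Let us test both junctions in each pool before cloning, so that failed transfections are repeated early.
4. Run one small optimization with integrase to donor ratios of 1:3, 1:1 and 3:1, plus a donor-only control. Similar colony counts without integrase would confirm high background.
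5. Have us screen lysates from duplicate 96-well plates and expand only positives. Include a known positive, since a weak PCR may be hiding good clones. If a third pass, twelve colonies should usually suffice.
6. Submit constructs in batches of five, using one validated bank of pad cells and shared controls.
7. Use independent selected pools where a population readout will do, typically saving three to four weeks. Reserve clones, checked for copy number, for experiments needing uniform expression.

Make the transcription factors inducible if possible, because constitutive expression can select against correct clones. I'd pilot two constructs alongside the current method this quarter before converting the whole series.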